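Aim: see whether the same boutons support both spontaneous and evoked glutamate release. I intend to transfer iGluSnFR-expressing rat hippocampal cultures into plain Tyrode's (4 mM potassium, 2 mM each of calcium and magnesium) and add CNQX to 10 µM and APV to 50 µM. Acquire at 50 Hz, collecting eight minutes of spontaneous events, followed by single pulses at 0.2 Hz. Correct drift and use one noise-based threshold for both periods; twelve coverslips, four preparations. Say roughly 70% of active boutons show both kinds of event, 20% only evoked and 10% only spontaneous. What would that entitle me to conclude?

The interpretation depends first on whether unstimulated events are independent of action potentials. CNQX and APV suppress recurrent excitation, but without tetrodotoxin a neuron can still fire intrinsically. Little firing would be needed to misclassify its boutons: at a release probability of roughly 0.2, five spikes in eight minutes give about a two-thirds chance of at least one event. To create most of the 70% overlap, however, such firing would have to occur in most sampled axons. In 4 mM potassium with 2 mM each of calcium and magnesium, healthy glutamatergic neurons deprived of fast excitation generally rest well below threshold. A firing minority is more plausible, and should reveal itself through simultaneous events at several boutons along an axon. Those events can be excluded, and tetrodotoxin added after stimulation would provide direct confirmation.

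Spatial mixing is a second possibility, because the sensor can detect glutamate from an adjacent terminal. This matters in dense clusters, but signals weaken steeply with distance. For separated puncta with both event types centred on the same spot, it is unlikely to account for majority overlap.

Finite sampling matters more for the two smaller groups. A bouton releasing spontaneously once every five minutes has about a 20% chance of showing nothing in eight minutes. Likewise, a bouton may show no evoked event because its release probability is low or its axon was not recruited. A common threshold does not remove these ordinary misses, which could explain much of either group.

The result would support the conclusion that most detectably active boutons, roughly 70% under these conditions, support both spontaneous and evoked glutamate release. The other 20% and 10% should be described as showing only one mode during observation, without implying dedicated populations. The conclusion applies to whole boutons and leaves open whether the two modes share vesicle pools or release sites within them.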